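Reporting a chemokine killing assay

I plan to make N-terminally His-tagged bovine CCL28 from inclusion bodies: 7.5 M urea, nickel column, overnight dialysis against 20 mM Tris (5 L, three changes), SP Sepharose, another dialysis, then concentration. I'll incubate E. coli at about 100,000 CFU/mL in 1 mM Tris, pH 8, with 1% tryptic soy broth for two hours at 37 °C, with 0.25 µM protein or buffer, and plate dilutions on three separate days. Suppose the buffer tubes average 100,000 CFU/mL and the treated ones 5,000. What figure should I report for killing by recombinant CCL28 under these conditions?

Let's start with what this assay assumes. Low-salt colony-count assays were developed for small, soluble, cationic antimicrobial peptides. They rely on the agent reaching the bacterial surface, on the preparation containing nothing else lethal, and on lost colonies representing lost viable cells. CCL28 fits well, since it is small and has a strongly basic C-terminal region. Refolding by dialysis may leave imperfect disulfides, but this kind of activity depends much more on charge than receptor signalling does.

Could something from the purification be doing the killing? Suppose we dialyse 50 mL against 5 L three times. At equilibrium, 7.5 M urea falls to roughly 7.5 µM, before ion exchange, further dialysis and dilution into the assay. Even dialysis a thousand times less effective would leave harmless amounts. Free nickel and imidazole are removed by the same steps, and a contaminating protein would need to survive two different columns and be exceptionally potent. The histidine tag is almost uncharged at pH 8, so it is a poor candidate for a membrane-disrupting agent. It might modify potency slightly, which we cover by naming the tagged protein.

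Could a cationic protein simply clump the bacteria? We would need an average of about twenty viable cells per colony to mimic this result. At only 100,000 cells per mL, encounters over two hours are too infrequent to make that likely. The buffer tubes also remain at the starting count, so the treated tubes show a real fall below the inoculum, which growth inhibition alone would not produce.

Survival is therefore 5,000 divided by 100,000, or 5%. We should report 95% killing, a reduction of about 1.3 log₁₀, by 0.25 µM His-tagged recombinant bovine CCL28 after two hours at 37 °C in 1 mM Tris, pH 8, with 1% tryptic soy broth. The buffer belongs in that statement because killing by cationic proteins usually weakens at physiological salt.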